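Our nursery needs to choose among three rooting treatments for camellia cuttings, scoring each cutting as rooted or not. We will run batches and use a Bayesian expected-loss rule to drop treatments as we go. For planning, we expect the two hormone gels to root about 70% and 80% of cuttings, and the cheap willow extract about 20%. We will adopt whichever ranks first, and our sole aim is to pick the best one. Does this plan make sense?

Yes, go ahead with dropping.

The time to worry is when you are testing treatments against a control and promising a limit on false claims of benefit. In a simulated Bayesian design of that kind, dropping raises familywise type I error even at the same total size, and the first stage has to be calibrated accordingly. You have no control and make no such claim. Your measure of success is how often you choose the best of three.

For that task, simulations show that dropping improves accuracy at a similar trial size when one option trails both others by at least 0.4. With narrower gaps, it does about as well as keeping everything, or slightly worse. Your planning values put the extract 0.5 behind one gel and 0.6 behind the other, comfortably in the favourable range.

Randomise cuttings among the three treatments, update the rooting probabilities after each batch, and apply your expected-loss rule from the first look you planned. Give the remaining cuttings to the treatments still running, and adopt the one that ranks first at the end.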